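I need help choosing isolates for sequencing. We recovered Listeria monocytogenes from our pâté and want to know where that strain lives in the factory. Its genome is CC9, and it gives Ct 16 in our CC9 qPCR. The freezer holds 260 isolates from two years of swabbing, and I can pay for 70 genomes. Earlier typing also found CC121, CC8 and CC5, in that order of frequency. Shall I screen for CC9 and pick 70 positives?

That could miss real matches. The CC9 marker, lmo1118, can be absent from very close relatives of an isolate that amplifies. Losses are often negligible but may reach a tenth to a third in an affected clone. Evidence for such rates is narrow, so measure yours.

1. Check existing CC9 genomes for the gene.
2. Run known positives and negatives at similar DNA concentrations, and put each cutoff just above the early positive cluster. Published cutoffs can admit late, wrong-CC signals.
3. Screen for CC9 and retain positives.
4. Test negatives for CC121, then CC8, then CC5. Remove only clear positives, leaving intermediate values unassigned.
5. Confirm the species of unassigned isolates and book their sequencing first. Add a few excluded isolates as a check, then CC9 positives across rooms and dates. If places run short, sample both candidate groups and report the others as unresolved.
6. Call matches by genome-wide distance to the pâté isolate.

Estimate the share of CC9 missed as Uf/(P + Uf), where P counts marker positives, U counts unassigned isolates, and f is the CC9 fraction among sequenced unassigned isolates.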